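A quick look at a flow cytometry plot can suggest that mouse lung holds far more innate lymphoid cells than it does. The Rorc reporter used to find them also labels T cells, some with too little surface receptor to be screened out. Their behaviour is then ascribed to the wrong cells. Generally, a marker that includes your population need not exclude all others.

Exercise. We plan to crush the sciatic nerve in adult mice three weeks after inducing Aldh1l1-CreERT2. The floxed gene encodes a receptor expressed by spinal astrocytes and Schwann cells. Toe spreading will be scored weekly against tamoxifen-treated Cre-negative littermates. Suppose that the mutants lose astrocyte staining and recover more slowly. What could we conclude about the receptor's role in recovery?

Solution. A single marker decides which cells are altered, and its selectivity is being assumed in injured nerve. Other lineages may share it there. The driver is equivalent to the reporter, astrocytes to innate lymphoid cells, and Schwann cells possibly to T cells. A failure of local repair could thus be misreported as a spinal effect. Unlike stray cells on a plot, extra deletions cannot be gated away afterwards.

Conclude only that deletion somewhere within the driver's range slows recovery. That range can include peripheral nerve: tongue Schwann cells positive for S100 contain Aldh1l1, and the driver can significantly reduce a floxed protein in tongue nerves. Sciatic nerve needs its own test. Look for Cre reporter activation in its SOX10-positive cells, and compare receptor staining between genotypes, in both crushed and intact nerves. Claim an astrocyte role only with support from a second driver or a local spinal manipulation.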